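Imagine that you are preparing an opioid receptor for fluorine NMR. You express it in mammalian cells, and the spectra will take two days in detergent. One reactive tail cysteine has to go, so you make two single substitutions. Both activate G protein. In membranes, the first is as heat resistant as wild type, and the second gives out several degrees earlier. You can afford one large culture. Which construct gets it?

Compare both mutants with wild type after purification into the NMR detergent, before you commit that culture. Small preparations will do, because a G protein activation reaction takes only about 20 ng of receptor. Keep ligand and cholesteryl hemisuccinate equal. Warm the samples to around 41 °C, adjusting until wild type decays measurably, and move aliquots onto ice over time. Subtract background, divide each activity by its value at time zero, and favor the slowest decay.

Why bother with the second mutant? Because the order can flip. Your first substitution may have removed a palmitate that the receptor can spare in a bilayer but needs in a micelle, perhaps as an anchor for its tail. Meanwhile, the second mutant's weakness may nearly vanish in detergent. The evidence is too narrow to say how common this is, which is why you measure it.

Do not assume that the membrane loser marks the palmitoylation site, either. Digest unreduced, unalkylated protein, look by tandem mass spectrometry for an extra 238.23 Da on cysteine, and preserve that residue.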